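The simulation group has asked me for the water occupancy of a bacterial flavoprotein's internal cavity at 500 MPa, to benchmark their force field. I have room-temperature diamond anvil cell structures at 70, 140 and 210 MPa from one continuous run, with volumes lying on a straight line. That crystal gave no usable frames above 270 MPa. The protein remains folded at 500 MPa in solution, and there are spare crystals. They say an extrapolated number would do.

A quick extrapolation would assign the low-pressure conformer's hydration to a pressure where another conformer may dominate, and a sound force field could then fail the benchmark. Losing diffraction at 270 MPa hints at a transition. I need a structure on its far side.

Repeating the run and waiting at 500 MPa is a poor bet, since mixed conformers may wreck the lattice on the way. Instead, a spare crystal, stabilized in the medium, will spend 12–16 hours at roughly 180 MPa. This is two-thirds of the threshold and on my straight line. That early night is the essential step, and some fading won't make me unload it. Afterward I'll check for pressure drift, try 50 MPa increments 5–10 minutes apart, and take data at 500 MPa when pressure and cell are constant.

Before counting waters, I'll look for a departure from the volume line and obtain an ambient reference in the same medium. Evidence for this schedule is slim, so I'll reserve crystals for longer holds or other holding pressures. If none survives, I'll offer a benchmark at 210 MPa only.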